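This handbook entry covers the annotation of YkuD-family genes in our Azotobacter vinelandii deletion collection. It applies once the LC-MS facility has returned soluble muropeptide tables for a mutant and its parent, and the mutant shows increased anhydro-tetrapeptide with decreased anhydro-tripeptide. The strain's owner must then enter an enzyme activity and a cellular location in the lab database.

Turnover fragments inherit their stems from the wall. This shift can therefore reflect loss of either a periplasmic L,D-transpeptidase or a cytoplasmic L,D-carboxypeptidase.

1. Measure UDP-MurNAc-tetrapeptide, because its accumulation reveals untrimmed peptides being recycled in the cytoplasm.
2. Analyze digested sacculi, because missing 3-3 links and tripeptide stems implicate a transpeptidase.
3. Compare cells and supernatants again with ampG deleted from both strains, because stopping import should erase only a cytoplasmic enzyme's effect.
4. Leave both database fields unresolved unless the results agree, because these patterns have not been widely validated.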